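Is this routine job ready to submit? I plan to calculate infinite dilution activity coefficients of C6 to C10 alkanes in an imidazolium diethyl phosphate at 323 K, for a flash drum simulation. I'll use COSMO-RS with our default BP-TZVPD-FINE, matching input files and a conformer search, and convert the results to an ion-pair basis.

Best answer: One untested assumption remains, which is that the finest setting gives the truest magnitude. Sharpening one stage of a calculation can just alter the bias if another stage is cruder. Here that is probably the interaction model, and inflated coefficients would exaggerate how much alkane flashes off.

With this anion and pyrrolidinium or morpholinium cations, FINE can be tenfold high for alkanes, though best for alcohols, ketones and ethers. Inexpensive BP-SVP-AM1 tends to land nearest for hydrocarbons, on the low side, with BP-TZVP lower. Labs disagree, and for imidazolium this ordering is only a starting assumption.

Add both cheaper levels before submitting. Check all three against measured alkanes in a diethyl phosphate liquid, and give the simulation the level with the smallest root mean square of ln(predicted/measured).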